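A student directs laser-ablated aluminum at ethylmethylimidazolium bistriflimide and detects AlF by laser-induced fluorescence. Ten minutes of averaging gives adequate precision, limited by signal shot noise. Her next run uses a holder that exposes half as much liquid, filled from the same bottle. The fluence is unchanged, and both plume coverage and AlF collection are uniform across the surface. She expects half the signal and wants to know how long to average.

**When does scaling AlF signal by exposed fluorine go badly wrong?**

It can fail across anions, whose chemistry may change the yield more than tenfold at similar exposure. Triflate, for example, gives a tenth or less of the bistriflimide signal.

**Does that threaten her estimate?**

No. Both fillings come from one bottle, so the anion and surface composition are identical. Only the area changes, and halving the signal is reasonable.

**How long should she average?**

Under shot noise, the required time varies inversely with signal. She should average for 10/0.5 = 20 minutes.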